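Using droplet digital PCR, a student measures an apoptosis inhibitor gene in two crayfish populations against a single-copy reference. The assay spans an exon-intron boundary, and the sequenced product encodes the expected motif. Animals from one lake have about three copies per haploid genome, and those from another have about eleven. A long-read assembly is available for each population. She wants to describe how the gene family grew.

A copy number assay counts its target wherever it lies, including inside large integrated DNA viruses, which can carry host-like genes.

**Do the readings establish eight host duplications?**

They do not. Eight additional viral insertions would give the same signal. Virus-borne genes can have introns, intact frames and conserved motifs, so repeating the assay cannot separate these explanations.

**How can she find out what was multiplied?**

She should locate the targets in both assemblies and align their flanks. If similarity continues through neighboring genes, she should extend a consensus to its termini, possibly hundreds of kilobases apart. Protein and profile searches for viral polymerase, capsid and envelope genes then test its identity.

**What should she compare and report?**

She should divide each assembly's total nonoverlapping matched length by the consensus length, cross-check against half the element-host junction count, and compare with the PCR values. Targets confirmed inside a virus are reported separately from host genes, and ambiguous fragments remain unresolved. Such inflation is thinly documented, so matching numbers alone are insufficient.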